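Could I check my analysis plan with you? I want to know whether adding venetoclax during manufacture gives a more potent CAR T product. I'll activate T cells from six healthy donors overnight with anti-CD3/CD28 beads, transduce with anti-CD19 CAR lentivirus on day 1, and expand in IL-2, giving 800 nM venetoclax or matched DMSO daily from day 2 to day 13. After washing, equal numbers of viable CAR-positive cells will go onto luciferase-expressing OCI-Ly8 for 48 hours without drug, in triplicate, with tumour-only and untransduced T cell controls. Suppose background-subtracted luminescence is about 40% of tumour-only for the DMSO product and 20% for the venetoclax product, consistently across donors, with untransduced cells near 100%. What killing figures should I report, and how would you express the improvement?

The obvious reading is that killing equals 100% minus the remaining signal, giving 60% for the DMSO product and 80% for the venetoclax product. You matched viable CAR-positive numbers, so the difference is not just more effectors, and untransduced cells near 100% argue against much allogeneic killing.

What could undo that? Venetoclax carried into the assay might kill the lymphoma cells directly, so I would want a sense of how much gets through. A couple of ordinary washes and dilution into the well should reduce free drug roughly a thousandfold or more, taking 800 nM to about 1 nM or below. Some will stay inside the T cells, but they occupy only roughly a ten-thousandth of the well volume. Even allowing for some accumulation, that suggests low nanomolar levels at most, much of it bound by serum protein. That is unlikely to halve the surviving tumour population.

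I would therefore report about 60% versus 80% killing at 48 hours, stating the effector-to-target ratio, and express the improvement as 20 percentage points. You can add that residual tumour signal was halved, although killing itself rose by a third, so avoid saying "twice as potent". Average the triplicates within each donor, then give the mean paired difference and its 95% confidence interval with n = 6. The straightforward reading holds, and venetoclax during manufacture gave a more potent product in this assay.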